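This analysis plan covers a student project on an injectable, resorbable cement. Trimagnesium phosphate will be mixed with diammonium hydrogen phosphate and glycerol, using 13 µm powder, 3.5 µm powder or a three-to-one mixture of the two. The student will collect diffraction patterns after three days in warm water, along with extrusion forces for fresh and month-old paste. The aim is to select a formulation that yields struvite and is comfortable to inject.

The primary outcome will be struvite fraction, reported beside dittmarite and residual trimagnesium phosphate. We will not rank pastes by fineness or by powder consumed. Fine powder leaves no less residue, yet gives about a tenth of the struvite and three times the dittmarite. Our bet is that dittmarite, with one crystal water to struvite's six, appears because the setting paste runs short of water.

For each formulation, we will divide mean struvite fraction and mean fresh force by the corresponding coarse values, keeping specimen thickness, syringe and plunger speed fixed. The all-fine paste should need over twice the force. The mixture should need about a third, with some loss of struvite.

Stored force will be analysed separately, since a month multiplies the mixture's force by four or five. If it becomes uncomfortable to inject, our first shot at a fix will be to dry the powders and glycerol before mixing and repeat the storage test.

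We will select the coarse paste if its force is acceptable, and otherwise the mixture, specified for fresh use.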